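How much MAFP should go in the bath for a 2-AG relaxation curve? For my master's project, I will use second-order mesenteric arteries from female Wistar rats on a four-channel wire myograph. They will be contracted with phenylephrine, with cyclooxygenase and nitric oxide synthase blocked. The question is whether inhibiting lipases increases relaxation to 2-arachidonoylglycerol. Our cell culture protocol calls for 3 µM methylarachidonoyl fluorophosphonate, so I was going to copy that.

Use 30 nM, a hundredth of what you planned. Under your conditions, that enhances relaxation to 2-AG by protecting it from rapid breakdown, probably by monoacylglycerol lipase.

Above 30 nM, MAFP may relax a contracted artery on its own. Neither the size of this effect nor its exact threshold is established, but it matters because your readout is a fall in tension. Any tone lost to the inhibitor would look like a stronger 2-AG response, and a large loss would leave little contraction to work with. A cell culture protocol never has to allow for that.

Here is how to run it.

1. Mount neighbouring segments as pairs, with your cyclooxygenase and nitric oxide synthase blockers in every bath.
2. Begin with a control pair. Contract both segments with phenylephrine, then give one 30 nM MAFP and the other the same amount of solvent. Add no 2-AG.
3. Record for 40 minutes plus the time a complete curve would take. Repeat in a few pairs.
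4. Compare the traces. If tone holds equally well, the inhibitor is not confounding the measurement at that concentration. If it falls further with MAFP, reduce the concentration and repeat the control.
5. Incubate fresh segments for 40 minutes with the concentration that passed, or with matched vehicle.
6. On a stable phenylephrine contraction, add 2-AG cumulatively from 1 nM to 10 µM. Express each response as a percentage of the contraction just before the first addition.
7. Run anandamide in other pairs as a specificity control. At 30 nM, MAFP does not enhance relaxation to it.
8. Calculate the area under each curve of percentage relaxation against log concentration. If MAFP increases the area for 2-AG, while anandamide responses and inhibitor-only tone match vehicle, conclude that lipase inhibition enhances relaxation to 2-AG.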